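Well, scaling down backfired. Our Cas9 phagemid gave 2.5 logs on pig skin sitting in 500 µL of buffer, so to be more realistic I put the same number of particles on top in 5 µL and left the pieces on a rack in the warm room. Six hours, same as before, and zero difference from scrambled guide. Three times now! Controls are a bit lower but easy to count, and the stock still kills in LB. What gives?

Your drop is probably drying out. On a warm rack, 5 µL can vanish within minutes, and phagemids need water to reach cells, which must then stay active to express Cas9 and its guide, so killing can take hours. Drying would also explain your lower controls.

Compare these at equal particle numbers, each against scrambled guide:

- Repeat 5 µL on the rack, noting when it dries.
- Put 5 µL on skin resting on wet filter paper in a sealed dish. Rescue here points to drying.
- Include 500 µL submerged, plating skin and buffer separately. If only this works, suspect poor coverage or killing mainly of detached cells, and try spreading 20 µL.

If humidity rescues it, try a preservative-free hydrogel next, since real skin will dry the drop too. Add a film dressing if the gel dries before your six hours are up.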